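A test that occasionally misreads ordinary cases can produce more false exceptions than true ones, simply because ordinary cases are so numerous.

Consider cells labelled with sample tags, pooled and sequenced. Two tags on one cell are taken to mean that two cells were captured together. With deeper reads, some programs wrongly flag more single cells, possibly by detecting stray tags. Comparison with the pair rate expected from loading reveals the excess.

Or consider nuclei genotyped from amplified RNA. Accepting every well-supported molecule can give far more mutants than bulk DNA allows, possibly because amplification and barcode errors create spurious molecules. Deciding which cell types are mutant calls for support from a second kind of sequencing.

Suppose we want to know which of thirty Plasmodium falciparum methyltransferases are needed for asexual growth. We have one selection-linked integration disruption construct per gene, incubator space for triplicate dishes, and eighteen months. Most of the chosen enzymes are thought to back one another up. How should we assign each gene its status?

Again we seek a minority with a test that can misfire on the majority.

- **Ordinary cases:** Single cells and normal nuclei correspond to dispensable genes.
- **Apparent exceptions:** A second tag or mutant molecule corresponds to a gene without integrants.
- **Errors:** Suspected stray tags and spurious molecules correspond to construct or locus problems.

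Sparse evidence suggests that one dispensable gene in six resists even repeated selection. Two essential enzymes could therefore be buried among four or five impostors.

Sequence data can be filtered again, but an empty dish requires new genetic evidence. Mark all failures "Undetermined", and look for verified knockouts elsewhere. For the rest, use DiCre to delete the catalytic region, check deletion by PCR, and track about four cycles against mock treatment. Assign "Essential" when verified inactivation ends proliferation, and "Dispensable in vitro" when a verified mutant keeps growing.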